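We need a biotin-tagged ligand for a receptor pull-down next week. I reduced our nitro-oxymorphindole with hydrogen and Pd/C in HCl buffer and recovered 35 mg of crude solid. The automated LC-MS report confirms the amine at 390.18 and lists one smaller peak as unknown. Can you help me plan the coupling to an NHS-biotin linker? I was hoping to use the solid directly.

Identify that unknown first, because direct coupling could give you two biotinylated ligands. Hydrogenation in HCl can chlorinate phenolic morphinans, probably on the phenol ring, leaving the amine reactive. Evidence is sparse, so check your own positive-ion data.

Coeluting ions at 424.14 and 426.14, near 3:1, indicate monochlorination (+34 Da), whereas over-reduction gives 392.20. Remove any chlorinated material, then calculate the linker charge from the purified amine. Make future batches from the free base, using acetic acid instead of HCl.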